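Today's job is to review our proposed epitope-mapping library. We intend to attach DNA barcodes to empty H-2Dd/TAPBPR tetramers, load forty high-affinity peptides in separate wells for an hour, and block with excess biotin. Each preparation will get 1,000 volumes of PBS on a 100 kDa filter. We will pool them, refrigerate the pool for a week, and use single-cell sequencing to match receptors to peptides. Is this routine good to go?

Stray barcodes finding vacant streptavidin sites would be the obvious fear, but the biotin block closes those sites before pooling.

I am more concerned that separately labelled products will be mixed after being made with an exchange catalyst. A catalyst that hasn't finished detaching cannot be rinsed away, and once carried into a mixture it can go on swapping ligands between carriers.

Our catalyst is TAPBPR. A week in the pool could let it move peptides between tetramers while the barcodes stay put. We would then assign receptors to the wrong epitopes, with sequencing data that looked entirely respectable.

And there will be carryover. H-2Dd in complex with TAPBPR takes up even tight-binding peptides slowly, so the chaperone is still there after an hour, whatever the wash volume. Staining suffers too, with an EC50 around 2.5 times that of fully loaded material.

The protocol needs changing. Each well gets a tenfold molar excess of peptide over monomer and a night at 4 °C, followed by the block and its own wash. I'll run all forty on SDS-PAGE with a no-peptide lane for reference. Only those that have lost the 45–50 kDa TAPBPR band go into the pool.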